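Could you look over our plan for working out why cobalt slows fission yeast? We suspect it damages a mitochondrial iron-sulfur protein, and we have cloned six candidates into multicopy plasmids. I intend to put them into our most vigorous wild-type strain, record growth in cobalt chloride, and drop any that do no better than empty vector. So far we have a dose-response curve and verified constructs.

Pilot your likeliest candidate in two backgrounds before dropping anything. Vigorous cells may have enough mitochondrial reserve that extra copies of a real target add nothing. In budding yeast, extra ferredoxin protects against copper in BY4741, whose respiratory regulator Hap1 is defective, but functional Hap1 hides the benefit. That evidence covers only one protein and one metal, so check it for cobalt.

1. Pair your wild type with a related strain that has a mild respiratory defect. Keep antioxidant defenses intact, since losing them can erase protection or make overexpression harmful.
2. In each host, find a dose that clearly slows empty-vector cells without arresting them.
3. Compare candidate and vector, with and without cobalt, in three independent experiments. Calculate growth rate as ln(2)/doubling time and confirm expression.
4. Screen in whichever host reveals protection.

If you must keep the wild type, test partial loss-of-function alleles at a dose it barely notices. Finally, measure iron loss from any hit, because a protein can help without being the one cobalt damages.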